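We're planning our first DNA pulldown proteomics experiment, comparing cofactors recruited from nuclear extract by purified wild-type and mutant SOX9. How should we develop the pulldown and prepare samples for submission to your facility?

Optimize by western first, using a known partner, and contact us before scaling up to confirm submission requirements.

- Start with 5 pmol biotinylated DNA carrying paired SOX9 sites, 10 to 20 pmol SOX9, 250 µg extract and 5 µg poly(dI-dC).
- Include controls without SOX9 and with mutated sites.
- Titrate each protein down and up in twofold steps through the complete pulldown, since too much factor may reduce partner recovery.
- Match SOX9 retained after washing, at inputs where neither protein is past its recruitment peak, since lower occupancy mimics lost recruitment. If the mutant binds poorly, capture both through a tag instead.
- Prepare four independent replicates per condition, splitting each extract across all conditions and scaling everything proportionally to about 1 mg extract per pulldown.
- Finish with three detergent-free washes, changing tubes once, and reserve 10% for a western.

Plan on submitting beads for digestion, along with your buffer recipes, sample key and mutation details. Avoid boiling them, which releases streptavidin.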